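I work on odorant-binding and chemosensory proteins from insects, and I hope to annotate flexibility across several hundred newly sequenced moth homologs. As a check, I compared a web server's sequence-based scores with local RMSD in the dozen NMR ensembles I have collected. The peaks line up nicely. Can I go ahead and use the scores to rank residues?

NMR models agree closely where hydrogen bonds and dense restraints define the backbone, and usually spread in loops. Your peaks could therefore align simply because the server recognizes loops.

First see whether it beats PSIPRED predictions recoded as coil 3, strand 2 and helix 1. Correlate each with RMSD within every protein, using Spearman with averaged ties, and test the paired differences by Wilcoxon signed-rank. Credit the server with extra detail only if it is significantly ahead, though a dozen ensembles may miss a modest gain. Regard correlations near 0.7 as excellent.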